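A reagent that cannot get through a covering under-reports whatever is inside. Nematode larvae, for instance, need their cuticle partly digested before antibodies can stain internal cells. For unknown reasons, strains need very different digestion times, so genotype is no guide, and a still-sealed strain can look negative.

Likewise, cellulose is measured by breaking it into sugars with acid. The customary hour of swelling leaves some coarse powders partly undissolved, probably because acid enters slowly, and glucose reads low. In both cases, the sample's description gives little assurance of access.

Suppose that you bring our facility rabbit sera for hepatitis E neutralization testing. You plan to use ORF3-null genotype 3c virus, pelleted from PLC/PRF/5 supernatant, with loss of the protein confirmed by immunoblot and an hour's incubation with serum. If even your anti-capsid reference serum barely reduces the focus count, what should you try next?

Your antibodies, like the stain and the acid, need access that nobody has verified. The counterpart of the cuticle is a lipid envelope, and it makes positive sera look negative. PLC/PRF/5 cells release abundant enveloped virus even without ORF3, and pelleting leaves that membrane on. Longer exposure suits cellulose, but here the covering must come off.

We advise stripping the mutant just as you would wild type. Add one volume of 10% sodium deoxycholate to nine of clarified supernatant, incubate for 2 hours at 37°C, and keep what a 50 kDa ultrafilter retains. Retitrate, then test your reference serum against treated and mock-treated virus. Dose-dependent neutralization only after treatment indicates shielding.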